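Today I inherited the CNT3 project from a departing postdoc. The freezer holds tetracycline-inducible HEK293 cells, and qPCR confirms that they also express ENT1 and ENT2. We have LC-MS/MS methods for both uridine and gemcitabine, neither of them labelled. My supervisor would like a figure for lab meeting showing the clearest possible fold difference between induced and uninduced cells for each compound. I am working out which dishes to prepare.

One shared inhibitor would be convenient, but each compound needs its own decision. Dipyridamole closes both ENTs and can widen the gemcitabine ratio. With uridine, it can boost controls so much that the ratio drops by about half. Our readout includes native uridine, which might be getting trapped, though that remains a hypothesis.

So each substrate gets three arms: no inhibitor, 50 nM NBMPR (nitrobenzylthioinosine, against ENT1) and 5 µM dipyridamole. Every arm needs induced cells, uninduced cells and substrate-free blanks.

After at least 20 minutes in buffer at 37 °C, I'll apply the inhibitor with 10 µM uridine for 10 minutes or 1 µM gemcitabine for 5. Four ice-cold washes and methanol lysis follow, with protein from sister dishes.

I'll rank arms by induced divided by uninduced, inspecting blanks for retention without subtracting them, as that would make the ratios jumpy. I anticipate NBMPR for uridine and dipyridamole for gemcitabine, but the evidence is narrow, so my own ratios will settle it.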